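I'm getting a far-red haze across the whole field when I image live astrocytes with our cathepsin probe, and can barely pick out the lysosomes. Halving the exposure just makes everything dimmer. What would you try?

My best bet is free probe in the medium, especially if yours is non-quenched. Shortening the exposure dims signal and background together, so you need to remove the background itself. Wash three times with warm medium, leave the cells in probe-free complete medium for 30 to 60 minutes, then change to fresh phenol red-free imaging medium. Serum helps extract unreacted dye, while covalently bound probe stays put. If that only partly helps, compare 0.1, 0.3 and 1 µM probe with an hour of labeling.

The quickest way to locate the haze is to image a cell-free well that has been coated, incubated with probe and washed identically, alongside unlabeled astrocytes at the same settings. Background that drops with a medium change is dissolved probe. Background that survives washing and peaks at the glass is probe stuck to the surface or coating, the next likeliest cause. For that, spin the diluted probe to remove aggregates and label in medium containing serum, or label first and replate onto fresh glass. If the unlabeled well is hazy too, check the medium, room light and filter set.

If the haze follows the cells, which can look like the whole field in a confluent culture, suspect probe in membranes or out-of-focus light. A lower dose and longer chase help with the former, and a confocal or spinning disk with the latter. Plate more sparsely next time so you have gaps in which to judge background, and restore your original exposure once it is down.

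When puncta appear, confirm that they overlap with LysoTracker Green and fade after an hour of pretreatment with 50 µM E-64d, assuming you're targeting cysteine cathepsins. Endocytosed free probe also ends up in lysosomes, so location alone doesn't prove activity. Should contrast remain poor, switch to a quenched probe such as BMV109, or, if your probe is covalent and live imaging is optional, fix, permeabilize and wash out the unbound dye.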